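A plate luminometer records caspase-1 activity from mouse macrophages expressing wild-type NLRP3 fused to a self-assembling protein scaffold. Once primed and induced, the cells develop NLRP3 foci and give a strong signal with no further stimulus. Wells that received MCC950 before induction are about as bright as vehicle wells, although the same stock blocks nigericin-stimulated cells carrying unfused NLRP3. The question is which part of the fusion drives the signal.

Concluding that NACHT is dispensable would confuse drug resistance with domain independence. MCC950 stabilizes closed NACHT. A scaffold probably loosens that state as the protein accumulates, although this has not been measured directly. Both active NACHT and simple pyrin domain crowding could therefore give bright wells despite pretreatment. Only the former should need ATP binding and respond to other NLRP3 inhibitors. So test a Walker A mutant, and titrate CY-09 and oridonin at doses that spare a trimerized pyrin domain. If the mutant is silent and 100 × treated/vehicle falls with dose, NACHT still drives signaling.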